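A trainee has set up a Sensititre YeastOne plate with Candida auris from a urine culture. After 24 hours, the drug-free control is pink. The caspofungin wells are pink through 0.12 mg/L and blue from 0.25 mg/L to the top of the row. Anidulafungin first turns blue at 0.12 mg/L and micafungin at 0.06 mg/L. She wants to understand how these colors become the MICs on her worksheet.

Start with what produces the signal. Each well receives the same inoculum and a blue indicator that active cells convert to pink. Drug concentration doubles along the row. Once the drug suppresses the population enough, little dye is converted, so the first purple or blue well estimates the MIC.

That reasoning requires inhibition to show up as a loss of pink. With caspofungin, wild-type C. auris sometimes stays active enough to color every well despite reduced growth. Such a row has no color boundary, and one must instead find the lowest concentration that roughly halves growth relative to the control.

Here the row turns blue at 0.25 mg/L and stays blue. The dye has registered inhibition, so the standard reading applies. She should record caspofungin 0.25 mg/L, anidulafungin 0.12 mg/L and micafungin 0.06 mg/L, with no need to estimate growth.

Resistance is never judged from caspofungin alone. Neither of the other two drugs exceeds 0.25 mg/L, a provisional screening value for FKS1 mutations, so this plate prompts no referral for sequencing.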